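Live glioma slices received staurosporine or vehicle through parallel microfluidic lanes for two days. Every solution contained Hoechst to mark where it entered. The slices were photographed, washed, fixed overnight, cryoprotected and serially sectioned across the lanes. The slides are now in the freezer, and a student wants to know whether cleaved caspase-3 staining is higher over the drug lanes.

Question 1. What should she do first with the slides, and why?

Answer 1. She should image the Hoechst while the sections are dry, before adding any buffer or mountant. Hoechst can stay localized through fixation and cutting, yet spread to all nuclei on wetting, probably because leftover dye enters cells that are now permeable. If she stained first, the lanes could look too broad or vanish. Leaving out DAPI would not prevent this, and neither would a quick picture in PBS.

She warms the slides in a closed box with desiccant to guard against condensation, air-dries them in the dark, and scans whole sections without a coverslip, recording both dye and tissue outline. Before wetting anything, she confirms that the delivery surface is labeled and that the bands match the device spacing and the slice photographs.

Question 2. How does she connect that image to apoptosis?

Answer 2. She immunostains the same sections, with a counterstain if she likes, and aligns each new image to its dry partner by edges and holes. She never aligns by caspase signal, which would build in the answer. The alignment error must be much smaller than her measurement strips are wide. She marks lane centers on the dry image, transfers them, and divides caspase-positive area by tissue area in strips of equal width and depth. She then compares staurosporine lanes with vehicle lanes. For any slide already wetted, an adjacent dry section supplies the map.

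Question 3. Which assumptions should she test?

Answer 3. Spreading on wetting is a qualitative observation whose speed and cause are unconfirmed, so she should image a spare section before and after adding buffer. She also cannot assume that tissue between lanes is untreated. Delivering her highest dose through an isolated lane and measuring how far the response extends will show whether her vehicle lanes are distant enough.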